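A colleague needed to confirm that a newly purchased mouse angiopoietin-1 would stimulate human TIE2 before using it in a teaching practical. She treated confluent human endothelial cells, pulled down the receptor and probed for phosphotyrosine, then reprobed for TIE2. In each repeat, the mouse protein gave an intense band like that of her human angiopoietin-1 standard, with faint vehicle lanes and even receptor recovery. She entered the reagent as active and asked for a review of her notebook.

Her conclusion is sound, and the entry can be approved.

A ligand from another species deserves a closer look when its blot is flat or marginal and someone proposes to call it inactive. Weak or poorly oligomerized angiopoietins may phosphorylate only a little TIE2 where neighboring cells touch. Extraction mixes that receptor with all the rest, leaving a band near baseline. In that situation, the decision requires staining confluent cells and measuring the ratio of phosphorylated to total TIE2 at their contacts.

Here, the mouse protein produced an intense band comparable to the standard. Averaging over the whole cell has plainly not concealed the response, and blotting is adequate for confirming a strong agonist. The faint vehicle lanes show that the signal depends on treatment, while the reprobe excludes unequal receptor recovery as the explanation. Microscopy would not change the answer to her question.

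She should record the lot, dose and cell system alongside the blot images, then use the protein in the practical as planned.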